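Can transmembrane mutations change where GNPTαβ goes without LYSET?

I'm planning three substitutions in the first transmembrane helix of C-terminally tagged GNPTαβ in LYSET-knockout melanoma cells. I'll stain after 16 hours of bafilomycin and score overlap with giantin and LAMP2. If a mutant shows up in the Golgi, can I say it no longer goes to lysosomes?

Location under a drug need not match normal destination. With prolonged bafilomycin, even unmutated GNPTαβ can stain in the Golgi without LYSET, though that's an unquantified observation from one line.

Blot untreated cells and isolated lysosomes for each mutant and its tagged fragments, alongside unmutated enzyme with and without LYSET. In parallel, give E64d, leupeptin and pepstatin A for 24 hours before isolation and staining, since digestion can hide arrivals. If either arm shows more lysosomal material than LYSET-positive controls, that mutant still reaches lysosomes. Otherwise, call its destination undetermined.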